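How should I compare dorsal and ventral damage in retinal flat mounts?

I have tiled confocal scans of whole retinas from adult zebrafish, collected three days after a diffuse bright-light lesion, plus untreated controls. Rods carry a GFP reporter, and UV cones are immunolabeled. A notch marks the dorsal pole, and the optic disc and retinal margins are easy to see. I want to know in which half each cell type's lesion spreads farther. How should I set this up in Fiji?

Draw a segmented line along intact tissue from the ventral margin to the dorsal margin, and put your boundary halfway along it. Mark the rod and UV cone lesion edges separately, using the controls to judge normal signal. For each cell type, divide the damaged length on each side of the boundary by half the line's length.

Resist using the disc as the center. It sits ventrally in zebrafish, so ventral damage lying just above it would count as dorsal, potentially flipping your rod result. Normalizing each side's length would leave that damage misassigned.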